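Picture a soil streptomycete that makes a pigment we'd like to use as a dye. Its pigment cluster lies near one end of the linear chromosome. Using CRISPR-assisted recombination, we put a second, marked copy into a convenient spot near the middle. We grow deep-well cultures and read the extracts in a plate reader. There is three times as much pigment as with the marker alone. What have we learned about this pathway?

Notice that one copy is in an arm and the other is in the core. We changed the neighborhood as well as the number, and the marker-only strain tells us nothing about how a cluster behaves there. One copy in a new place can make as much as two copies. It can also make just what the parent did. So, before we say dosage, we must move the cluster without adding one.

How? We delete the original and make sure the pigment is gone. We try to remove every gene our insert carries, since a forgotten regulator or resistance gene would be doubled. Next we put the same insert, cloned from our parent or checked by sequencing, into the central site in both the deletion strain and the parent. We confirm position and number with junction sequencing and pulsed-field Southern blots. Then we grow several independent clones of each, with the parent and marker control. Compare the distributions, please, and don't just pick the darkest well.

Now write down three titers, because this is the heart of it. E is the marker control, R is the relocated copy, and D is two copies. R minus E is what moving bought us. D minus R is what the native copy adds. If R stays at E while D stands higher, we have support for dosage. If R climbs to D, moving was enough, although both might be running short of precursor. If it lands between, both probably matter.

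We also track biosynthetic, regulatory and resistance transcripts over time, but more RNA would fit either story.

Don't leave thinking location always wins. The evidence in native producers is slim, and labs get different answers, so test your own strain. Without R, you can say only that the insert helped through number, context or both.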